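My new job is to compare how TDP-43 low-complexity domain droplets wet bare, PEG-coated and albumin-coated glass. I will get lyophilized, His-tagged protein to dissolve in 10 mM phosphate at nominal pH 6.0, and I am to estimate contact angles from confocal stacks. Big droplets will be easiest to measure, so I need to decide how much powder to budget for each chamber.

I should use about 40 μM and image after 5 min at 25 °C. That gives this preparation droplets a few micrometers across that merge with one another, which is what a wetting comparison needs.

Spending more powder to get bigger droplets would backfire. At 100 μM they are less than a micrometer wide and do not fuse. I could not resolve their contact angles, and I might blame a coating for behavior that came from my sample. At 200 μM the suspension is actually clearer than at 100 μM, which could tempt me to add still more.

So if a chamber looks empty or holds only specks, I will look at a more dilute sample before weighing out anything else. I will accept a preparation when I can see sizable droplets fusing, however cloudy the tube looks. Then I will split it among the three surfaces and image them at equal ages.

I am budgeting for 40 μM in every chamber and putting the spare powder toward replicates.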